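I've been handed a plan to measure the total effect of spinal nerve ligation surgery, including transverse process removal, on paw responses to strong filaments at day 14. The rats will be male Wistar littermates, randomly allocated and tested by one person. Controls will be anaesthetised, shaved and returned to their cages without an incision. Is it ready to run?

Growth over a fortnight could change the responses, but littermates will age together.

I pause at the day-14 controls, because a reference procedure that produces some of the measured effect makes that effect look small. Shams with bone removed can still overreact to painful forces at two weeks, despite normal thresholds and weight bearing. Not every lab finds this, so with such shams I would check, grading responses well above threshold and comparing the change in curve area with that in naive rats.

But lingering surgical pain requires surgery, and these controls are never cut. Nothing from a wound can be subtracted, and since we want the whole operation's effect, intact rats are the right reference. I'll run the plan as written.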